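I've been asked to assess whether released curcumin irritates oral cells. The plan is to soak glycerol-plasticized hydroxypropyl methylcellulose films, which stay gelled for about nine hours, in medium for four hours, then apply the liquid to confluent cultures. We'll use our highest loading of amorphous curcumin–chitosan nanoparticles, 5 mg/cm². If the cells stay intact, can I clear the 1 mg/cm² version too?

I'd be letting the largest nominal dose stand for the largest exposure. With poorly soluble substances, that ordering can invert, as excess material drops out of reach. I remember that a plant extract can make intestinal cells leak at low doses while seeming harmless at high ones, possibly because its harmful components precipitate.

My heavy film could be similarly reassuring. Curcumin probably precipitates within its long-lived gel, so I might clear the lighter film on the strength of a weaker exposure.

So no: the 5 mg/cm² film can release under half the mass that the 1 mg/cm² film does. I'll test both, plus an intermediate loading, and measure curcumin in every liquid alongside cell leakage. If the team wants high delivery, I'll recommend faster-disintegrating hydroxypropyl starch, since a plasticizer swap won't achieve it. That film will need its own irritation test, because it releases far more.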